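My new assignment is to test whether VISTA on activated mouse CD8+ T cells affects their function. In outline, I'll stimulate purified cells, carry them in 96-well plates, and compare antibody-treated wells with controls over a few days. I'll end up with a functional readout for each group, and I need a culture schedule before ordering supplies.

The number to settle first is 3 × 10⁶ live cells/mL. Taken much below that, these cells lose surface VISTA inside 24 hours, even though activation increases it. Left dense, they keep it for at least three days. My habitual split could therefore have me calling an antibody ineffective when it had nothing to bind.

Every group will stay at that concentration before and during treatment. I'll begin with 200 µL per well as a working guess. Crowded wells need watching, so I'll check survival and medium color and replace just a portion when they need feeding.

I can't assume cell number alone is enough. The mechanism is still open, and it could involve medium that the cells have conditioned or drained of oxygen. I'll keep some old medium at reseeding and repeat the stain a day after feeding or washing.

Immediately before treatment, I'll check VISTA on live cells against an isotype control. A negative stain means reviewing staining, activation and past dilutions. I'll also reserve untreated wells, and accept a null result only if they are still positive at the end.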